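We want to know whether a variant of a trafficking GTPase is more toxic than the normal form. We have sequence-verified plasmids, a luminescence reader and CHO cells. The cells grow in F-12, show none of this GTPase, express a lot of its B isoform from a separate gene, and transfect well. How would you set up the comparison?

Start from what your cells have in place of the missing protein. When a near twin already handles the job, extra normal protein can itself become toxic, probably because their activities add up. Your B isoform might do this, making the variant look no worse than wild type even if it has a harmful property of its own.

For your GTPase this is only a possibility, but test from the outset whether the paralog is covering up a toxic gain of function. Set up vector, wild type and variant under both control and B-isoform siRNA. Deliver the siRNA about 24 hours before the plasmids, titrated to keep vector cells healthy. Measure viability and caspase activity, and blot for knockdown and equal expression. Divide by the corresponding vector reading, and ask across independent experiments whether depletion removes the toxicity of wild type alone.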